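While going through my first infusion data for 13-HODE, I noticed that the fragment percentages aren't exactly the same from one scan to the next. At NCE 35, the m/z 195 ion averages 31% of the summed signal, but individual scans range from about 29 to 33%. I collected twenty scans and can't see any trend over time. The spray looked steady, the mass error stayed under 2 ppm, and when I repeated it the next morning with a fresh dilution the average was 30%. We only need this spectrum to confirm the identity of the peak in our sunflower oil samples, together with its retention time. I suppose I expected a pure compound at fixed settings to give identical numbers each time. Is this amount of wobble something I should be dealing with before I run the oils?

No, that wobble is normal, and you can go ahead with the oils. Each scan measures a limited number of ions, so the proportions vary a little by chance, even for a pure compound. Averages of 31% and 30% on different days with a fresh dilution show that the spectrum is reproducible.

Run the standard through your LC method at NCE 35 at the start and end of the batch, ideally at a concentration similar to the samples, and include a blank. Use those injections as your reference and average the spectra across each peak. Reasonable criteria are a retention time within about 0.1 minute, precursor and fragment masses within 5 ppm, and an m/z 195 share within about 20% of the standard's value, or roughly 25 to 37% on your current numbers. Weak peaks will scatter more than your infusion did.

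In the oils, also extract m/z 171, which marks 9-HODE. It has the same precursor mass, commonly accompanies 13-HODE and can elute very close to it, so it is the first thing to look for if the 195 share comes out low in a sample.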